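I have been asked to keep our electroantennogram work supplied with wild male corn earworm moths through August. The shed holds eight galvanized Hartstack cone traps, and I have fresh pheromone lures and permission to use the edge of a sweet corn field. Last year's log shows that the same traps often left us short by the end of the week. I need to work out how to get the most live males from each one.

These traps are bare gray metal, which will hardly stand out against corn at night. Males appear to use brightness contrast as well as pheromone to locate a trap, so fresh lures alone will probably leave moths uncaught.

I will wrap the outside of each cone and collector in white cheesecloth, fastening the pieces separately so the collector lifts off. The weave and layers must match across traps, and the entrance and funnel must stay open. The lure goes at the center of the entrance, clear of leaves, at the conventional height of 1 to 1.5 meters.

The gain could be anywhere from about half again to severalfold, and the evidence is limited, so I should measure it before promising numbers. I will start with four pairs, each with one wrapped and one bare trap, using identical lures and swapping positions nightly. I will divide each catch by its pair's nightly total and compare those shares, the raw counts and survival. If wrapping pays, I will cover all eight and replace the cloth as it darkens.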